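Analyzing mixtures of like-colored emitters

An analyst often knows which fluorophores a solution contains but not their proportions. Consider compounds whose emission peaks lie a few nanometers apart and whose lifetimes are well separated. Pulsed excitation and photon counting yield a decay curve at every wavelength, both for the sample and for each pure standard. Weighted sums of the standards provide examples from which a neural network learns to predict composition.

With peaks this close, spectral shape is a fragile guide. Normalizing the entire matrix preserves it, so the network can mistake a real sample's slight spectral distortions for substantial changes in composition.

Instead, form the sums first, then delete weak channels with a fixed mask to avoid amplifying noise. Divide every surviving decay by its own peak height, in training data and samples alike. Prediction then rests on decay shape.

Experience with this approach remains narrow. Compare both normalizations on physically prepared mixtures, since validation on sums conceals the bias.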